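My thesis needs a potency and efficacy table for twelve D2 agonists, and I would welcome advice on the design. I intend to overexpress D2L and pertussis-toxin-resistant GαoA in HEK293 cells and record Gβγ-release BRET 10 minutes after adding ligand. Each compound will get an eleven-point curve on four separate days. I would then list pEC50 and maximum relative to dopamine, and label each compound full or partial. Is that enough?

Keep the potency column, but plan a second assay for efficacy. In your system even very weak agonists can reach essentially dopamine's maximum while their potencies remain far apart. You could end up labelling all twelve full.

First, set up arrestin recruitment. One recipe uses 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2 per 10 cm dish. Include the GRK2, as you can lose around two thirds of the signal without it.

Second, and most importantly, test your own cells, because the GαoA result is not the same in every lab. Take dopamine and aripiprazole, a known weak partial agonist, up to about 10 µM in both assays and read both at 10 minutes. If aripiprazole equals dopamine at GαoA, those maxima cannot order your compounds. If it is clearly lower, submaximal plateaus are usable, although stronger partial agonists may still look full.

Third, run all twelve in both assays and tabulate pEC50 and maximum under each assay's name. Arrestin maxima can stretch from around a tenth of dopamine's to full. Switching to Gαi1 would resolve only a few partial agonists.

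Fourth, if you want to discuss bias, one option is to fit each pathway to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across compounds. Subtract dopamine's log(τ/KA) from each ligand's, take the difference between pathways, and test it against zero.

Should the controls coincide, you could safely write, "GαoA maxima did not distinguish weak from full agonists, most likely owing to receptor reserve." Writing that reserve caused this would go too far, since higher intrinsic efficacy at GαoA remains possible. So would claiming bias from plateaus alone.

Give both assays their own columns, and base your efficacy order on arrestin.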